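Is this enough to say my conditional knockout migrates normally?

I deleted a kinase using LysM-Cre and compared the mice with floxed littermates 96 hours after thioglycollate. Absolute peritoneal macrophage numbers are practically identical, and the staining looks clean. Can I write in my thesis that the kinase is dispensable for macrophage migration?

Not yet. Identical numbers can conceal a real motility defect, possibly because delayed recruitment is offset by delayed clearance.

Make the cells leave: on day 4, inject half of each genotype intraperitoneally with LPS and half with PBS, then lavage four hours afterward. Calculate (knockout LPS/PBS)/(control LPS/PBS) from geometric mean counts. Values above 1 point to poor exit, provided control counts clearly dropped.

Even if that looks fine, put macrophages from LPS-untreated mice through a transwell, with and without MCP-1. "Dispensable" requires both assays to show equivalence within bounds you fixed in advance.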